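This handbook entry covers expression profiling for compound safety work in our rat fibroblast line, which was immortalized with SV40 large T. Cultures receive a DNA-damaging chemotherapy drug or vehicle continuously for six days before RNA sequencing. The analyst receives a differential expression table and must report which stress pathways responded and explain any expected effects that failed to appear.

1. Check the p53 genotype, because large T inhibits the protein without deleting the gene.
2. Allow for target induction. Mouse fibroblasts carrying large T can induce p53 targets and arrest under sustained telomere damage, but rat cells and drugs need their own test.
3. Test the ranked table for Hallmark p53 enrichment, using rat orthologs. Require Mdm2 or Gdf15 to support Cdkn1a, which also responds to other signals.
4. Only then explain absent effects. If the targets rose, you cannot claim that large T silenced the pathway.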